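Plankton recorders towed behind cargo ships can visit ever cooler water in a warming ocean. The routes may be creeping across temperature gradients larger than the warming itself, so early and late records would describe different places.

A skull opening in a growing minipig also changes its view. Bone remodels and the brain tilts, hiding labelled cells at the outer rim, which then seem to have stopped expressing. In the pig, and perhaps at sea, a change in what is sampled masquerades as a change in the whole.

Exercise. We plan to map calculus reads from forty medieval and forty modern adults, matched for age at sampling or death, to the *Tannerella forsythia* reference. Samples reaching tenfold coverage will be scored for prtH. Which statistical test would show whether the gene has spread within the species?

Solution. Fisher's exact test will serve, once both groups contain the same species. The coverage threshold is our route or opening, and it admits any sufficiently close relative. If admissions differ by era, the test will faithfully detect that instead.

Expect a false rise here. *Candidatus* Tannerella abscondita, often present in ancient calculus, maps well to this reference but lacks prtH and forsylisin, simulating a later gain of virulence. Before tabulating, assemble and bin the samples individually. Group the genomes with others from across *Tannerella* at 95% average nucleotide identity, and verify the groups on a tree. Then assign references, confirm gene absences from reads, and test only established *T. forsythia*, treating unassembled samples as provisional.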